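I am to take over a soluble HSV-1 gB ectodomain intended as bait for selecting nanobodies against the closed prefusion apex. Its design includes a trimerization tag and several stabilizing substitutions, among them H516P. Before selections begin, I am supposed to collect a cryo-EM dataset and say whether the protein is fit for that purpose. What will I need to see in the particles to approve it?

The proline at 516 is what catches my eye. Stabilized HSV-1 ectodomains that include it are open, just as full-length H516P is, so I expect this bait to present a cracked apex. Compact, prefusion-looking 2D averages will therefore not be enough for approval.

Before editing the plasmid, I will subclassify the planned dataset in 3D and set each class beside the closed and open wild-type models. I need a sealed top over straight, closely bundled helices. A bend near residue 511 with separation at the apex marks the primed form.

For full-length protein in detergent, the answer would be simple, since wild type is mainly closed and S392C/A527C is uniformly so. Neither is established to stay closed as an ectodomain, which means any soluble redesign needs the same classification.

If our present protein surprises me by being mostly closed, I will keep it. If it is open, I will hold the selections, try S392C/A527C with no central-helix proline, and release that version only if most of its particles are closed.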